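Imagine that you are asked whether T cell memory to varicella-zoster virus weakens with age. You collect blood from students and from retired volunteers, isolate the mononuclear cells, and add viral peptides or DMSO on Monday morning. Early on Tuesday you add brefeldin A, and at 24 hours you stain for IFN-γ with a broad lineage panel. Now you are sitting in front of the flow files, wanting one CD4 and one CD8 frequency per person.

Most of you would gate CD3, then CD4 or CD8, then IFN-γ, and take away the DMSO value. But think about Monday night. The cells that recognised peptide were releasing IFN-γ into a shared well. That signal can rouse NK cells, γδ cells and mucosal-associated invariant T cells, or MAIT cells. By Tuesday, most of your producers may have no specificity for the virus at all.

Won't the control deal with that? It cannot, because nothing started the chain in the DMSO well. Could you insist on CD69? The bystanders turn that on as well.

Now remember that MAIT cells mostly sit in the CD8 gate, and that older people tend to have fewer. If they make up a twentieth of a student's gate and a tenth of them respond, they add half a percentage point, which could exceed the real response. You might report fading memory when you had measured fading MAIT numbers.

So here is your order of work. First, take live, single CD3+ lymphocytes, and the NK cells are gone. Second, throw out TCRγδ+ cells. Third, throw out cells that are both Vα7.2+ and CD161-high, which are your MAIT cells. You need the pair, since ordinary T cells can carry either. Fourth, draw CD4 and CD8 gates on what is left. Fifth, find the IFN-γ+ fraction of each of those populations. Finally, subtract DMSO, gated exactly the same way.

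Then check yourself. Does the age difference change when you apply the exclusions? Is the MAIT frequency steady between paired wells, or have activated cells dimmed their markers and escaped?

I should say that we know this from SARS-CoV-2 spike peptides, so its size for zoster needs testing. Run several donors at eight and 24 hours. And when you next design such an experiment, stop at about eight hours if you can.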